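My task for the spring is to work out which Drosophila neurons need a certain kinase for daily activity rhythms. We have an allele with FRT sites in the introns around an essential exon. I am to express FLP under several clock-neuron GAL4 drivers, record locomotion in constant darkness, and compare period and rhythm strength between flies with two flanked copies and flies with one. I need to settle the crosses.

Every experimental fly will depend on the engineered allele in all the cells that FLP never reaches. Every control will have a wild-type copy. If the flanked allele is already weak, I could get poor rhythms with each driver and wrongly conclude that all those neurons need the kinase.

I know of this happening in a mouse line, where floxed Lhx5 gives null-like brain defects without recombinase even though its RNA is still detectable. That doesn't tell me how our fly allele behaves, but it justifies some extra monitor tubes.

So my first recording will include flanked homozygotes with no FLP transgene, alongside wild types of the same background and both planned groups. I'll also stain their brains for the kinase at a matched time of day, since RT-PCR could falsely reassure me. If FLP-free flies look abnormal, I'll use PCR to rule out an excised copy inherited from a parent.

Normal staining and rhythms in those flies will let me run the full driver panel. If they resemble the FLP-expressing homozygotes, I'll stop mapping by excision and try neuron-specific rescue.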